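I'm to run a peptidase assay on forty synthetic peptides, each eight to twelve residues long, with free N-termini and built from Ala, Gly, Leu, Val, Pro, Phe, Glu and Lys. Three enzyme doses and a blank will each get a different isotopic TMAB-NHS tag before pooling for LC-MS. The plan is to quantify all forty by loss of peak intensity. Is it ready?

I'd be equating disappearance with cleavage after putting everything through another reaction. That can fail when a reagent finds a second target, much as hydrochloric acid, used to unmask a phenol, can also strip bromine from a very electron-rich ring. With TMAB-NHS, impurities can iodinate Tyr and His and cyanylate Cys, depleting peptides unevenly across channels. In a protein digest, I'd search for those products and drop every peptide with those residues, unmodified forms too.

But that chemistry needs one of those three side chains, and none is among my eight building blocks. Cleavage products can't contain them either. There is nothing to filter out and no reason to add those modifications to the search. I'll run it as written, calculate 1 − enzyme intensity/blank intensity for all forty, and call substrates where the loss grows with dose.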